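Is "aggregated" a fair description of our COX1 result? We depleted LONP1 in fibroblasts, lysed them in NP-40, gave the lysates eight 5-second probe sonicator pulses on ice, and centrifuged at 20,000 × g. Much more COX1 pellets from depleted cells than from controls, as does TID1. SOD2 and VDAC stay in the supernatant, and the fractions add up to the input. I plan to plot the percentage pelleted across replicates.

Yes, your data support that reading, and the plot is appropriate.

The time to doubt a membrane protein's pellet is when the lysate has seen only mild detergent. Poorly extracted membrane and loosely associated protein can then come down alongside resistant aggregates, and dispersing them can overturn the interpretation.

Your lysates, however, were sonicated in detergent before they reached the centrifuge. The COX1 you are measuring has already withstood that treatment. Soluble VDAC and SOD2 indicate that extraction worked, and the TID1 signal shows that aggregated matrix protein was retained.

Go ahead and calculate 100 × pellet/(pellet + supernatant) for each biological replicate, using unsaturated bands from equivalent amounts of each fraction. Compare depleted cells with controls, and show input COX1 separately, because its abundance may change along with its solubility.

Put the lysis and spin conditions in the legend so readers know what the aggregates resisted. Your percentage describes that resistant population and may leave out weaker assemblies, but this does not undermine the increase you see.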